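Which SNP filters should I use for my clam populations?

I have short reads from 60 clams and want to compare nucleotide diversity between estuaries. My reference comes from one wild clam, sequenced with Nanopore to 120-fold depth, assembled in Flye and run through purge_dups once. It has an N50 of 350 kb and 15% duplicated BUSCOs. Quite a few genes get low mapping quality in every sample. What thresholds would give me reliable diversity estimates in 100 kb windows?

Your reference clam contributed reads from two parental genomes, and wherever those were very different, Flye probably wrote out both and broke the contig. Population reads now divide between the copies, hiding variants. No SNP threshold recovers those, and another purge would still leave your windows fragmented.

Go back to the Nanopore reads. Align them using LAST and last-split to everything Flye produced, including the allelic contigs that purge_dups calls haplotigs. Throw out reads assigned to haplotigs, hold on to the others (unaligned too), and start Flye over. It can now cross many former forks. Keep cycling until purge_dups comes up empty. Expect about 60-fold depth in filtered regions, and retune the cutoffs each cycle so that this alone doesn't condemn them.

Don't just take the final assembly. Pick the one that best trades contiguity against BUSCO duplication without sacrificing completeness. This has only a small track record, in tunicates, so check that it outperforms your current reference and that the original long reads mostly give full depth. Then polish, remap your clams and call SNPs.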